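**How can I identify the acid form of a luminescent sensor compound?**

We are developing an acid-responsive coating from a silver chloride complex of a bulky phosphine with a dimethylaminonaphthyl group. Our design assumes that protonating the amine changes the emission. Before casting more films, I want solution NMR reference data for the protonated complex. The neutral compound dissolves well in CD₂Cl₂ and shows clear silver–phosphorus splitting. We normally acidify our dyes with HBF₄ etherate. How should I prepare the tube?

**Best answer**

An acid with a weakly coordinating anion is the customary choice, but here it may dismantle your compound. Triflic acid can turn such complexes into phosphonium salt and insoluble AgCl despite cooling. HBF₄ probably shares the problem, although that has not been tested.

Choose HCl, whose chloride apparently joins the silver and keeps it dissolved and attached to phosphorus. After a −70 °C reference run on about 10 mg, chill the tube in dry ice and add 0.25 µL of 4 M HCl/dioxane per µmol. Measure at −70 °C without letting it warm in transit. An unresolved phosphorus hump may become a doublet at −60 or −50 °C, but go no warmer.

Splitting that persists under proton decoupling shows retained silver. A decoupled singlet with a widely split P–H proton doublet shows loss. Verify the N–H by ¹H–¹⁵N HSQC.

Label your reference as a probable dichloroargentate zwitterion, since this route does not provide the simple cation. Support comes from just one ligand, so monitor yours for decay. Survival in cold solution does not establish survival in a room-temperature film.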